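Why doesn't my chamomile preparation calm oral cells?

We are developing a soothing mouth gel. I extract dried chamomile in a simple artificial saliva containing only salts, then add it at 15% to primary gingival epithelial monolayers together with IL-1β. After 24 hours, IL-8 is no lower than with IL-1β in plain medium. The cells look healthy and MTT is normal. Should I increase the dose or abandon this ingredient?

Hold off on both until you know what your saliva does. At 5–20%, even a salts-only recipe can boost epithelial IL-8 by up to about 15-fold while MTT looks normal. That could hide real suppression, and adding more extract adds more saliva.

Try chamomile-free saliva at 1, 2.5, 5, 10 and 20%, plus your current 15%, with and without IL-1β. Test supernatants neat, 1:5 and 1:25, diluting further if necessary. Decide on acceptable drift from your control variability first, then use the highest percentage at which unstimulated blank divided by medium passes and IL-1β still responds clearly.

Keep that percentage in all chamomile doses. Your answer is (extract plus IL-1β) divided by (matched blank plus IL-1β). Show the concentrations and saliva effect as well.

If no percentage works, extract in medium or try full-thickness tissue with complete saliva. Tissue tends not to show a consistent IL-8 increase, but every new recipe, cytokine or model needs fresh blanks. The evidence here is limited, so verify your choice in other donors.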